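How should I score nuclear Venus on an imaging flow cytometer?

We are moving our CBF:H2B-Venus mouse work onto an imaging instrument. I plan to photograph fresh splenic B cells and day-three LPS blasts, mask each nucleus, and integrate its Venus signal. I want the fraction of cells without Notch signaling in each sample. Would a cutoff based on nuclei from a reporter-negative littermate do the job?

That cutoff identifies dim nuclei, but it cannot tell you they are unsignaled. In this mouse, about half of marginal zone B cells are dim although their Hes1 is high. In LPS, cells that have progressed further toward plasma cells are more often dim at a given division number. Those are properties of the cells, so a camera sees them too. Your biggest gain comes from recording generation, stage and a native target along with Venus.

1. In fresh samples, select CD21-high, CD23-low cells. Give the Venus-low percentage and the median of the bright peak as separate numbers.

2. For culture, deplete CD43-positive splenocytes and load the B cells with a division dye such as CellTrace Far Red. Use 5 × 10^5 cells per flat-bottom well of a 96-well plate, in supplemented RPMI-1640 containing 10% FCS and 50 µg/ml LPS.

3. Harvest and stain for viability, B220 and CD138. Among live, focused single cells, take slices of equal total dye intensity and compare Venus-low percentages across CD138 levels. This exposes differentiation-linked dimness without correcting it. Compare samples only within the same slice and level.

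4. Stain aliquots for Hes1. Use 2% paraformaldehyde for 10 minutes at room temperature, ice-cold 100% methanol for 10 minutes, and then antibody for 1 hour at room temperature. Measure it in bright and dim nuclei. It picks up target expression that Venus misses, though other inputs to Hes1 mean it isn't proof of current Notch signaling.

You only need to go further if the cause of dimness matters to you. In that case, try culturing a tightly sorted Venus-bright marginal zone population and comparing its CD138-high progeny with F0/2^n, where F0 is starting fluorescence and n is divisions, with background subtracted from both readings. A shortfall suggests loss beyond dilution.

For your present question, keep the littermate cutoff, call the class "Venus-low," and tabulate it by generation and CD138 level with nuclear Hes1 beside each entry.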